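It is easy to declare angiotensin II inactive when it fails to lower lipoprotein lipase mRNA in cultured rat visceral fat. However, fat collected at lights-on misses a response that appears in fat collected six hours later, probably because a necessary signalling protein is in short supply early on.

Cereal breeders face something similar when ranking hardiness by the fluorescence of freeze-thawed leaves. Newly hardened leaves are poor guides, while late-winter leaves do better, possibly because natural frosts condition their membranes. Both tests inherit the circumstances from which their samples were taken.

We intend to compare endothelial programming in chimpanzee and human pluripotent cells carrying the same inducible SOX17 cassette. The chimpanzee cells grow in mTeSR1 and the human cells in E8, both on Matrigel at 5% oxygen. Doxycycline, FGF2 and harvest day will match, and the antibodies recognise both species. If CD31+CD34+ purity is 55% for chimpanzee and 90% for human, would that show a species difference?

The comparison is controlled only from the start of treatment, although acquired states survive a change of surroundings. Maintenance medium takes the place of collection hour or season. It may handicap the chimpanzee cells, making a culture habit look like evolution.

In human SOX17/FGF2 programming, growth in albumin-free E8 raises purity from roughly 50–65% to about 90%. The cause is unknown and the evidence covers one embryonic line, so the effect in chimpanzee cells needs checking.

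1. Divide each stock between E8 and mTeSR1 for three passages, confirming that all cultures stay undifferentiated.
2. Induce together with 500 ng/mL doxycycline, replating with 25 ng/mL FGF2 on day 2.
3. Harvest together. If medium explains the gap, it should shrink within each medium.
4. Pursue a species explanation only if the gap survives E8 adaptation across several lines.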